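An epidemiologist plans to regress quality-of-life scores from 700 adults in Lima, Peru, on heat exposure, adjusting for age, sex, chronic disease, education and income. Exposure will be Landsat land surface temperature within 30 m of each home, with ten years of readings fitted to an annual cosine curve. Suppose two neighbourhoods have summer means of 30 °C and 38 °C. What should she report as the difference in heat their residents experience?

I'll follow a resident of the 38 °C neighbourhood through a summer day. When Landsat passes in mid-morning, it sees sunlit roofs, pavement and bare ground, blurred over about 100 m despite the 30 m pixels. She may be indoors, in shade or on a bus across town. Her body responds to the air, humidity, wind and radiation around her, adjusting skin blood flow and sweating within minutes. The satellite misses her afternoon peak and the night, when she is most likely to be home trying to cool down.

Could the 8 °C still carry over to her? The air would have to track the ground almost degree for degree. But dry surfaces in Lima's desert sun run far hotter than irrigated ones, while the air above them mixes in the sea breeze. Distance from the coast and elevation do create air temperature differences, though my rough expectation is only 1 to 3 °C here. Hot ground adds radiant load, mainly while she is outside.

Then she goes home. Under a thin metal roof she may be much hotter than the outdoor air by day, while masonry releases stored heat as she sleeps. These effects can reach several degrees, enough to widen, erase or reverse the outdoor contrast for particular households. Ten years of readings and a cosine fit steady the surface estimate, but neither they nor income adjustment recover her exposure.

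I would report an 8 °C difference in modelled summer, clear-sky, mid-morning land surface temperature, and express the regression coefficient in those terms. The difference residents experience is probably much smaller and cannot be calculated from these data. To estimate it, the epidemiologist needs day and night temperature and humidity logging inside and outside a subset of homes, ideally with globe thermometers or wearable sensors.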